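How do you find a cell that no longer takes your stain? In cultured ear tissue, a large cisplatin dose leaves hair cells standing but almost empty of their usual marker, MYO7A, probably because protein production stalls. You find them by their actin bundles and nuclei.

In tumour cultures heavily dosed with the inhibitor FDI-6, it is the nuclear dye signal that disappears, for reasons nobody has established. You find those cells by staining their bodies. Both rescues rely on something that the treatment has left behind.

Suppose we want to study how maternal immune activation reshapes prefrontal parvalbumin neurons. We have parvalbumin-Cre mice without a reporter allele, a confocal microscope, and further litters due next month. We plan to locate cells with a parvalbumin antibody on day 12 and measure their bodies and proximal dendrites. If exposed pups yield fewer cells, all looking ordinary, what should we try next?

Notice that our search tool may itself respond to the treatment. That would leave just this picture: fewer cells, with the conspicuously changed ones hidden. Read parvalbumin for MYO7A or the nuclear dye, and you see how we could wrongly announce that some neurons died and the rest were spared.

What is left behind here? Surprisingly, it can be Cre. Neurons that recently lost detectable parvalbumin transcript and protein may still contain enough to switch on a viral label. The mechanism is unknown, and this handle may be temporary.

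So stain the next litters for Cre on day 9. If exposed pups have normal Cre totals but more marker-negative cells, inject a fast Cre-dependent herpes vector at that age, with Cre-negative controls. On day 12, measure all labeled neurons, whether or not the antibody finds them.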